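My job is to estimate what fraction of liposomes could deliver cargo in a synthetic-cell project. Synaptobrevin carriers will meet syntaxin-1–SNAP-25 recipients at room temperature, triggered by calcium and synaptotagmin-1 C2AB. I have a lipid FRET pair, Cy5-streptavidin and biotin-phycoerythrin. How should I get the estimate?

Any estimate will pass through one assignment of reporters to partners, and repetition can't test something that never varies. In plankton RNA surveys, changing the reference database can erase an apparent switch in feeding, probably because of missing genes, yet resampling reads gives no warning.

Here, putting dyes and Cy5-streptavidin in the carriers feels natural, but tends to give the larger signals. I might promise more delivery than we get.

Both lipid and content mixing can depend heavily on this assignment, even with leakage masked. I'll therefore also put those probes in the recipients, with phycoerythrin in the carriers. I'll match batches for size, lipid and protein, then run both versions together across independent preparations. Only if they agree will I calibrate the signals and estimate delivery. Otherwise I'll report both, unaveraged.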